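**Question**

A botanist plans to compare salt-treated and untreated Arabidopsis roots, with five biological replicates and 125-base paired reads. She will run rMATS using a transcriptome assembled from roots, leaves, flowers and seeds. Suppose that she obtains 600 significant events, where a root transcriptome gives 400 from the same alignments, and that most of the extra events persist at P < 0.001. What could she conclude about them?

**Model answer**

The evidence is unchanged, while the set of hypotheses has expanded to include structures from other material. Testing whether a structure's counts differ takes its existence for granted. A missing structure may still pass, probably because parts of it also belong to something real.

Flower and seed isoforms could share junctions with salt-responsive root transcripts. She should therefore suspect that 200 overstates the gain in real events. The size of any such overstatement in roots is unknown, so she must measure it in her own data.

She can conclude only that she has more candidates. rMATS derives events from its annotation, and unexpressed isoforms can bring in both true calls and calls with an absent path. Surviving a strict cutoff doesn't distinguish them. She should match the lists by coordinates, allowing for swapped path labels, and examine each path separately, using root long reads or split reads across all defining junctions in the pooled treatments. For each annotation she should report unsupported calls as a fraction of significant calls, and see how this varies with the minimum read count. As the filter is unvalidated, key events need RT-PCR.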